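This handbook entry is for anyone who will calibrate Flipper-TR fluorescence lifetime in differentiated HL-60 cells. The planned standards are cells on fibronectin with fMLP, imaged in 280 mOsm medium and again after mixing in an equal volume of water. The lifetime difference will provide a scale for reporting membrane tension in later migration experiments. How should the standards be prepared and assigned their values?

A quick two-point calibration could assign different tensions to standards that are mechanically indistinguishable, distorting every later value. At 140 mOsm, these cells remain polarized and their tether force is not detectably above baseline. At 70 mOsm they depolarize, and tension approximately doubles. The response is not the same in every lab, so give each standard a measured value.

1. Plate cells on fibronectin in RPMI with 2% FBS and 10 nM fMLP at 30°C. Use identical conditions and probe loading for imaging and force measurements, so that the values correspond.
2. Soak an atomic force microscope cantilever for one hour in concanavalin A at 2.5 mg/ml, so that it grips the membrane.
3. Collect baseline tethers. Use a 1 µm/s approach, a 100 pN contact lasting 5–10 seconds, and a 10 µm retraction at 10 µm/s, then hold. The step at rupture is the force. Retain only single tethers rupturing within 15 seconds, to keep pulls comparable.
4. Prepare 140 and 70 mOsm dishes with one and three volumes of water, maintaining fMLP and probe concentrations. Give another dish isotonic medium to reveal effects of the addition itself.
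5. Remeasure each cell right away and five minutes later, with lifetimes at matching times. Cell shape cannot substitute for force.
6. Compute apparent tension as T = F²/(8π²B), where F is force and B is an assumed constant rigidity of 2.7 × 10⁻¹⁹ J.
7. Accept 140 mOsm as the raised standard if force increases. If only 70 succeeds, test intermediate strengths and adopt the mildest successful one. If neither succeeds, inspect the assay and try stretch.
8. Confirm the lifetime shift using 40% radial stretch on fibronectin-coated PDMS, with cells plated on pre-stretched PDMS as controls, because water changes more than tension.
9. Plot lifetime against measured tension and use that curve as the scale.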